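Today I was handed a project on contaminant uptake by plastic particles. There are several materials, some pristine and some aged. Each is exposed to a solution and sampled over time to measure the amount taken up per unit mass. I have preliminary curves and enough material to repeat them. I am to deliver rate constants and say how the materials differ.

My first instinct is q = qe[1 − exp(−kt)], with qe as the plateau. But flux is elevated for minutes to hours while diffusion layers develop in the polymer, and that equation absorbs the surge by inflating k, up to roughly tenfold. It can look good and still rank my materials backwards, because the bias varies between them.

First, I need dense sampling from the opening minutes to the plateau, without which k and qe may be unidentifiable. I must stay in the linear isotherm range and below 10% depletion, or modify the equations.

Second, I will fit q = qe − (qe − q0)exp(−kt) with q0 free and (0,0) left out. This matters most. The intercept represents the surge, so including the origin undoes much of the correction, even for clean particles.

Third, I will fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrating numerically from q(0) = 0. Here r0 is the initial rate and τ the relaxation time. I will keep all four parameters positive, start from the previous fit, and try several τ values with r0 ≈ q0/τ.

Fourth, I will compare errors, early residuals and stability across starts. The transient model wins if it reproducibly removes systematic misfit. If the surge ended before sampling began, I will use the free intercept. If q0 is negligible and the constants agree, the simple curve will do. If I cannot tell, I will give the range.

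Fifth, I will calculate K = qe/Cw, with uptake and water concentration Cw both per unit mass, and the uptake constant ku = K·k. I will compare k, K, ku and τ separately, since stronger partitioning can raise ku while k falls.

Finally, for spheres limited by internal diffusion, the layer thickness is δ = akτ/3, which must be well below the radius a, and the diffusion coefficient is D = δ²/τ. The model has little independent validation, and extra parameters improve fits anyway, so I will check D against separate measurements where possible.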